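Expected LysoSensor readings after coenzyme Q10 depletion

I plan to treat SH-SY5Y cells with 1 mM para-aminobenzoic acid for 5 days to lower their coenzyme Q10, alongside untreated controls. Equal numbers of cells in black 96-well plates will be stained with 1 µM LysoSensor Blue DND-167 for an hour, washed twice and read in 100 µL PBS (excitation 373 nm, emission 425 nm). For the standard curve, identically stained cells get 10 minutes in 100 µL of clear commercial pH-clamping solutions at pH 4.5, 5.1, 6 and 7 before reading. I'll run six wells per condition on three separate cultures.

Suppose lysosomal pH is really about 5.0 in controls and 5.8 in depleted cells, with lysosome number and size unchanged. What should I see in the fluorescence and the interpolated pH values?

If your pH values came out wrong despite a tidy standard curve, I would look first at the difference between standards and samples, since one set is read in clamping solution and the other in PBS. Extra background from the clamping solution would raise the curve and make your samples look too alkaline. How much would it take? With a pKa near 5.1, the dye is roughly 55% protonated at pH 5.0 and 17% at pH 5.8, so an offset would have to be a sizeable fraction of the control signal to rival that gap. Clear salt buffers at equal volumes are unlikely to supply it, and it could not affect the direct comparison between your two groups, both read in PBS.

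The curve also cannot see differences in dye loading. This is a weak base read at one wavelength, so less acidic lysosomes may hold less of it, which would exaggerate the apparent pH rise. However, clamped standards also lose dye as their gradient falls, which partly compensates. With cell number and lysosome content matched, this should limit absolute accuracy without changing the direction.

You should see clearly lower fluorescence in the depleted cells. Protonation alone predicts roughly a third of the control's lysosomal signal, although cellular background will make the raw drop smaller. The standards should dim from pH 4.5 to 7, flattening above 6, so fit a sigmoid. Expect interpolated values near 5.0 for controls and 5.8 for depleted cells, within roughly a few tenths of a unit.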